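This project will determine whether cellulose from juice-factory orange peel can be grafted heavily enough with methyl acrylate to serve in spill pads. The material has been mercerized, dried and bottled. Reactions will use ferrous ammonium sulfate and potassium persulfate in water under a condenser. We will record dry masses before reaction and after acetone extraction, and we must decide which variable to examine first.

Conventional optimization would begin with nitrogen purging and iron dose, but neither reopens pores that drying has probably closed. Our primary comparison will therefore be between freshly wetted fiber and fiber stirred for 24 hours in room-temperature water, at 0.5 g per 100 mL.

Both will be grafted in triplicate in their suspension water, under air, with equimolar iron and persulfate. The endpoint will be extracted mass gain as a percentage of initial dry mass. Because the necessary duration is uncertain, we will extend soaking until grafting plateaus before varying anything else.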